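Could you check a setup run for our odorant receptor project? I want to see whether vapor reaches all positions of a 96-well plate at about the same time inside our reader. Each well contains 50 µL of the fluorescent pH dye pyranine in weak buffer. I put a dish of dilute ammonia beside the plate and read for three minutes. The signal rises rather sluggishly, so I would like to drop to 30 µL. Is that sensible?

Yes, go to 30 µL. Reducing volume backfires when living cells with a cAMP reporter produce the signal, possibly through drying, osmotic stress or substrate loss. Your wells contain only dye and buffer, so ordinary transport reasoning applies. A shallower layer equilibrates sooner, and there is less buffer for the ammonia to overcome.

Dispense equal volumes, make sure each well bottom is covered, and reset the gain and focal height. Record a baseline, introduce the ammonia, and map the time at which each well crosses the same threshold above its baseline.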